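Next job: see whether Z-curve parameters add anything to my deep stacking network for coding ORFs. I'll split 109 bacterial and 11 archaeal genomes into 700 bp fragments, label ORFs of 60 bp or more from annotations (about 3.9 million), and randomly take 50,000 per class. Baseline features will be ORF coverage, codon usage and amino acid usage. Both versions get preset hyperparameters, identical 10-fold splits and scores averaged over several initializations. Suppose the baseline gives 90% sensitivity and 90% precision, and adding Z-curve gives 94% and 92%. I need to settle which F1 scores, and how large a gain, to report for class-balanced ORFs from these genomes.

F1 is twice the product of precision and sensitivity divided by their sum. The baseline gives 0.900, and the Z-curve version gives 2 × 0.94 × 0.92 / 1.86, or about 0.930. The remaining question is whether the test ORFs represent the population named in the claim.

One concern is class balance. Precision depends on prevalence, and the full ORF pool is unlikely to be half coding. That effect would not cancel between models, because their false-positive rates differ, at 10% and about 8.2%. However, the stated target is class-balanced ORFs, which is exactly what was sampled, so no correction is needed.

Another concern is that random folds put ORFs from the same genomes, and occasionally overlapping or homologous sequences, in both training and testing. Identical splits do not guarantee cancellation, since richer features might exploit that similarity better. Yet only about 2.6% of the pool is sampled, so close overlaps should be uncommon. The gain amounts to about 2,900 fewer errors among 100,000 ORFs, and memorising such pairs is unlikely to supply much of it. Learning each genome's composition is legitimate for a claim about these same genomes, although it could overstate performance on unfamiliar ones. With preset hyperparameters and averaged initializations, the added features are the only systematic difference between the versions.

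The figures to report are an F1 of 90.0% for the baseline and 93.0% with Z-curve parameters, a gain of about 3.0 percentage points, or 3.3% in relative terms. They should be described as tenfold cross-validated performance against annotation labels, on class-balanced ORFs of at least 60 bp from 700 bp fragments of these 120 genomes. Within that scope, the Z-curve parameters improve this network.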